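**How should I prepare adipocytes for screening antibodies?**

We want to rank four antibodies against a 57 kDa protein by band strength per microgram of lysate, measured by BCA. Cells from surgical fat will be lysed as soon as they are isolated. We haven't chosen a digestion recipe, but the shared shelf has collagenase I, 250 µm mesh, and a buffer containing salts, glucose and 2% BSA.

**Best answer**

Ask what "per microgram" will include. When an assay responds to a whole class of substances, everything in that class is attributed to the one you had in mind. Sludge tests have this weakness: all carbon leaving solution is called biodegraded, although some probably just sticks to solids.

With the shelf buffer, part of your "adipocyte protein" would be albumin, so a good antibody would seem insensitive. Separately, antibodies can bind albumin nonspecifically at 60–65 kDa. That is near enough to your target that you might pick the worst of the four.

Washing doesn't dependably remove BSA from adipocytes, even with three extra rounds, so never add it. Make fresh buffered salts at pH 7.4 with 5 mM glucose and 0.05% collagenase I. Shake the minced fat at 37°C for 45–60 minutes, filter, wash three times in DPBS with glucose, and lyse. Limited evidence suggests that you won't lose yield, which you can check by digesting half of one specimen each way.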